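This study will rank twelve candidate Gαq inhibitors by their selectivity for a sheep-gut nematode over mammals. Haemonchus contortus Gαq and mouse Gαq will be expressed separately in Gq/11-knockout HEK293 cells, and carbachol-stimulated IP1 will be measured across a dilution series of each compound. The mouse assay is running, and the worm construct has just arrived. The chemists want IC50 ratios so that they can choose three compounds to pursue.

The usual design transfects each Gαq alone, but this may leave no worm signal to inhibit, making the ratios meaningless. Adding only RIC-8A or only M3 can also fail, because the two can be required together. We will therefore include both with the Haemonchus construct from day one. As laboratories disagree on how widely this holds, a pilot will compare both, each and neither against corresponding controls lacking Gαq. We will fit IC50 values only after three independent transfections show a carbachol-dependent, dose-related rise above control, using an agonist dose selected from that curve.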